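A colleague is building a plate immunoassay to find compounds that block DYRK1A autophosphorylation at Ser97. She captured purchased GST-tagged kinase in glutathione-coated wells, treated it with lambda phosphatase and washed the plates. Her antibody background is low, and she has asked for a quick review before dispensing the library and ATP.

These wells will probably stay blank even with vehicle, because Ser97 is modified during folding and mature kinase does not repeat the reaction. She should coat them with DYRK1A Y319E or Y319D, expressed in E. coli at 6 °C and purified cold without phosphatase. Chilling keeps Ser97 largely unmodified, while the substitution mimics the tyrosine phosphorylation that seems to be required beforehand. Chilled wild type remains unresponsive, and the corresponding Tyr321 mutants aggregate. Before using any library material, she should verify in a few wells that ATP raises the signal.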